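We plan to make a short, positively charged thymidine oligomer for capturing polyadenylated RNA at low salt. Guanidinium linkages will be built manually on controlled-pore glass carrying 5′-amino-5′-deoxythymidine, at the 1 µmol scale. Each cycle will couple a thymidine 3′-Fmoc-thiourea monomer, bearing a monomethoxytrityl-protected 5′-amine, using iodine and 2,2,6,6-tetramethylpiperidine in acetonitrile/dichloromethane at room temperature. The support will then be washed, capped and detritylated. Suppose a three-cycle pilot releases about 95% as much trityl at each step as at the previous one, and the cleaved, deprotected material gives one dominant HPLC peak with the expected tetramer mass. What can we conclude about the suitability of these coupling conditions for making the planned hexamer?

Three cycles on a support already carrying one thymidine give a tetramer, so the hexamer needs only two more couplings of the same kind. At 95% per step, about 86% of chains would be full length after three couplings and about 77% after five. From 1 µmol, that is ample before cleavage and purification losses.

Trityl release alone could flatter the chemistry, because it counts protected amines added without showing what linkage holds them. Here, though, the dominant HPLC peak has the expected mass. That argues against extensive urea formation, base iodination, branching or Fmoc left on the product. A cationic byproduct might hide on the column, but the trityl values and product analysis agree, so I have little reason to suspect much.

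Could the yield fall away with length? Over twenty or thirty cycles, I would worry about pore crowding and cumulative exposure to base and iodine. Tetramethylpiperidine could slowly remove Fmoc, exposing guanidines to side reactions. But the first linkage has already survived two further couplings, and must now survive four. Its hindered base should act slowly, and the steady trityl ratios give no hint of accelerating damage. Even if both remaining steps dropped to 85%, about 62% would be full length.

I see no reason to adjust the reagents either. Much less iodine or time could leave activation incomplete, while much more could gain only a few percent and would invite side reactions. The charge rises from three guanidiniums to five, which may increase sticking during workup, but the linkages should remain largely protected and neutral during assembly. Whether the product captures RNA well at low salt is a separate question that this pilot does not address.

I conclude that these coupling conditions are suitable, and I would make the hexamer with them unchanged, confirming the final product by the same HPLC and mass analysis. I expect roughly three quarters of the chains to reach full length, with a lower isolated yield, and I am quite confident.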